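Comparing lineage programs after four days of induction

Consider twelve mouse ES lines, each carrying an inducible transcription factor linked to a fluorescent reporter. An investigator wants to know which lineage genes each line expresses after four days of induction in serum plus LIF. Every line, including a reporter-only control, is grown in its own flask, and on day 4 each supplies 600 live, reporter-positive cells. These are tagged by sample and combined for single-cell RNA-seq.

Cells expressing a potent differentiation factor change their transcriptome within a day, then divide more slowly and die more often. In a shared culture they become too rare to test, which is why pooled screens are harvested at about 24 hours. Here, however, the lines grow apart and each contributes 600 expressing cells, so growth differences cannot reduce any factor's share of the data. The day 4 harvest suits the question. The investigator should compare each line with the control by ordinary differential expression and report the lineage programs present in its living cells.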